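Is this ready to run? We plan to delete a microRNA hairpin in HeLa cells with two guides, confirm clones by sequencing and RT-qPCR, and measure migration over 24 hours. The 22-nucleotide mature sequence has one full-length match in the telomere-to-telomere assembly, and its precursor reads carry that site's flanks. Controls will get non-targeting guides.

You are removing one address to eliminate a product identified by a short sequence. That can fail when the sequence is also made somewhere the reference omits, leaving a supposed knockout still expressing it. Human miR-1275 and miR-4466 raise this concern: both are annotated on chromosome 6 but also match transcribed ribosomal repeats, largely absent from older assemblies. Labs' results are mixed on whether the repeats supply mature RNA, so those knockouts have to be checked by measuring it.

The problem requires a second source, however. Your assembly includes the repeats and gives only one match, and the precursor reads tie production to that site. Deleting it should remove the microRNA. Go ahead as written, with your usual sequencing and RT-qPCR confirmation followed by the migration assay.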